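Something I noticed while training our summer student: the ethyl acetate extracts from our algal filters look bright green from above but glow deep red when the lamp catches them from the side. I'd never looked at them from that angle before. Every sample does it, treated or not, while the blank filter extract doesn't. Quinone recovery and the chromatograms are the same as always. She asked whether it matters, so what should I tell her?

Tell her it's normal: she's seeing chlorophyll fluorescence. Ethyl acetate extracts chlorophyll along with the quinones, so every algal sample glows and the blank doesn't.

The extract looks green because chlorophyll absorbs blue and red light and lets green through. From the side, you see the red light it emits. In living cells, most absorbed energy goes into photosynthesis or heat, but in solvent much more escapes as fluorescence.

It doesn't affect your measurement, so carry on as usual, keeping extracts cold and dim because illuminated chlorophyll can promote quinol oxidation. For a good demonstration, shine a blue LED on a spare extract and an equally green live culture in a dark room. The extract will glow far more brightly.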